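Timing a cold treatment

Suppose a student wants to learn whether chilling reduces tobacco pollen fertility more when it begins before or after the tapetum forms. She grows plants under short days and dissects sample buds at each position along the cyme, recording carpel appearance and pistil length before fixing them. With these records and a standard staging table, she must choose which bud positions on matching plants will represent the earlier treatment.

The usual choice is any position with unfused carpels, but that includes buds whose tapetum has already begun forming. Under short days, the inner tapetum precedes fusion by roughly two days, so both treatments could chill anthers that possess it, masking a difference in sensitivity. Instead, section the sample buds and record carpel fusion, inner tapetum and outer tapetum independently in each. Plot these against pistil length, and choose positions whose pistils fall clearly below inner tapetum onset. The interval is not widely tested, so repeat this check for each cultivar and growth regime.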